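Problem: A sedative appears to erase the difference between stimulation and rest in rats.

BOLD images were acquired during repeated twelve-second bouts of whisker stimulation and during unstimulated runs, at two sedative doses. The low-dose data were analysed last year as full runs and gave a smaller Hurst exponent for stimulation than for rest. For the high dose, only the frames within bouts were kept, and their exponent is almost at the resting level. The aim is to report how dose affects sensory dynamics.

Diagnosis: Dose is confounded with data handling. A series pasted together from short stimulus-locked bouts commonly has a higher exponent than the continuous run, which can close most of the gap to segmented rest without any drug effect.

Action: Reprocess both doses alike.

1. Extract twelve seconds from every bout onset and append the extracts in sequence, using equal numbers at each dose.
2. At each dose, make an equally long control from randomly reordered twelve-second sections of the unstimulated run.
3. Centre and cumulatively sum each series. Detrend quadratically in boxes of n frames and calculate the residual RMS, F(n).
4. Average F(n) over sessions and fit F(n) ∝ n^H on log axes, across small boxes where all conditions follow a line.
5. Find stimulation minus control separately in barrel cortex, thalamus and other regions, and compare those differences between doses. Pooling regions can hide a local effect.

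Caution: The expected rise rests on sparse human evidence and may fail in heavily driven cortex. Comparing the low-dose runs before and after pasting will show its size in your rats.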